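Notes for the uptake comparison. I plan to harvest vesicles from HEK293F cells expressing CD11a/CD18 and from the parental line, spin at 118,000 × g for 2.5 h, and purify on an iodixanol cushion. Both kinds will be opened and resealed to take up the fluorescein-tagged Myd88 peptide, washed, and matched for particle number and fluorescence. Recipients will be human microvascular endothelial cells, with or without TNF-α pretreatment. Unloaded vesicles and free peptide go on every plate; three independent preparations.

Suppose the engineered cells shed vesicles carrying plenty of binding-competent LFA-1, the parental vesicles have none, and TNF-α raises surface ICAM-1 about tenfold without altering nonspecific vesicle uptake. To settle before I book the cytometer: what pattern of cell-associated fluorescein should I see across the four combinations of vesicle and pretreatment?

Both vesicle types go through the same loading, but damage from that step would not cancel, because only one has an integrin to lose. LFA-1 is a transmembrane heterodimer, so opening and resealing should not strip it away as it would a peripheral protein. Harsh conditions could inactivate some, but erasing the contrast would require losing most of the activity on vesicles that start with plenty and bind multivalently. That seems unlikely, provided the binding medium supplies the magnesium that LFA-1 needs.

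Matching the input fluorescence also does not guarantee equal brightness in cells. Fluorescein dims in acidic endosomes, so vesicles held on surface ICAM-1 may count for more than those taken inside. This can alter the fold difference, but hiding the targeting would require the engineered vesicles to be quenched much more strongly than the parental ones, enough to offset all their extra binding. I would not expect that, although it does mean that your signal measures association and does not establish cytosolic delivery.

You should see the highest fluorescein with LFA-1 vesicles on TNF-α-treated cells. LFA-1 vesicles on untreated cells should come next, probably only modestly above parental vesicles, because resting endothelium carries some ICAM-1 and also ICAM-2. Parental vesicles should give low, roughly equal signals with and without TNF-α. The telling result is that TNF-α increases the signal only for the engineered vesicles, after subtracting each condition's unloaded-vesicle background. Expect that increase to be less than tenfold, since nonspecific uptake contributes a constant amount and vesicle supply may become limiting.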